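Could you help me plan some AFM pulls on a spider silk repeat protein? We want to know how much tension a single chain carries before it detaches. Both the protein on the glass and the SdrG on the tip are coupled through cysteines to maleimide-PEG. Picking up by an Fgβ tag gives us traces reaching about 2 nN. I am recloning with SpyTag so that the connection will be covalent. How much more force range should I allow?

The usual plan is to allow extra range for a covalent bond, but that overlooks your anchors. Keep your range and expect a lower maximum. Reversible pickup loads the same tip anchors repeatedly, which probably strengthens them through force-triggered hydrolysis of the succinimide ring. A covalent tether is pulled to failure once, with its maleimide-thiol adducts still in the weaker, closed form. The evidence is limited, so measure the drop in a pilot. For the highest tension, stay with Fgβ/SdrG. If you need SpyTag, try hydrolyzing or replacing the anchors at both ends, and verify the benefit.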